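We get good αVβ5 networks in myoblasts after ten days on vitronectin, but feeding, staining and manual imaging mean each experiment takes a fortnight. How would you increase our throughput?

I'd first try fibrillar collagen I. Networks develop slowly on vitronectin, whereas C2C12s in 10% serum can form them on collagen in one to three days. Then move to glass-bottom 96-well plates with automated imaging, and start a new plate every week.

1. Pilot both coatings, since the gain is uncertain, especially in other myoblasts. Fix at 24, 48 and 72 hours and compare the fraction of cells with networks, plus area and shape, against your ten-day cultures. Look for αV and stonin1 without paxillin, since clathrin misses most of the network.
2. Scale down in #1.5 glass plates. Neutralise rat-tail collagen (3 to 4 mg/ml stock) on ice, spread it very thinly, polymerise for 30 minutes at 37°C and keep it wet. Dilute acidic coatings may not work. For vitronectin, use about 5 µg/ml in 50 µl per well. Try a few seeding densities first, and fill the outer wells with PBS to limit evaporation.
3. If you still need long cultures, feed with a multichannel pipette, changing half the medium every two to three days. Pipette gently, as older cultures peel easily.
4. Stain whole plates together. A validated, directly conjugated primary saves a step, and fixed plates keep for about a week in PBS at 4°C.
5. Acquire 9 to 16 fields per well with autofocus at 40x or 60x, ideally on a spinning disc, and measure them in CellProfiler or Fiji.

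Without an automated microscope, use eight-well glass chambers and saved stage positions. Either way, compare the first run with your usual coverslips, put controls on every plate, and count independent platings as your replicates.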